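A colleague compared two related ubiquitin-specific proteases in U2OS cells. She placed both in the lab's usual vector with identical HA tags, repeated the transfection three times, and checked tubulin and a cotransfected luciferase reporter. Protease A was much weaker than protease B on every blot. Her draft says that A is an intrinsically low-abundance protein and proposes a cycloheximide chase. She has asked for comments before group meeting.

The amount of protein obtained from a plasmid depends jointly on the insert and its surroundings. The vector supplies part of the transcript, including the 5′ untranslated region, and that sequence may affect translation or mRNA survival differently for different inserts. A large gap between relatives can therefore vanish in another backbone. Support for this is limited, and neither its frequency nor its mechanism is settled.

Her controls show that the difference is reproducible and is unlikely to come from loading or delivery. However, every repeat used the same pairing of insert and vector, so none tests the word “intrinsically.”

The essential revision is to put both proteases into another vector before starting the chase. She should inspect the sequence from promoter to start codon and select a backbone that differs there, carrying over the HA tags and Kozak sequences unchanged.

She should then test the old and new constructs together, using at least two preparations of each plasmid. A lysate titration will show whether both proteases can be quantified. After correcting HA signal for tubulin, she should compute A divided by B for each backbone and compare those ratios across experiments. Alternatively, she can test the protein-by-vector interaction on log signals.

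A changed ratio means that the comparison depends on the construct. A ratio near one removes the basis for her claim. A similar deficit in both backbones makes an intrinsic explanation more credible and would justify the chase, along with mRNA measurements.

Any later comparison of protease activity should use equal measured protein levels, from different vectors if necessary, with control-cell background subtracted and a normally expressed catalytic mutant confirming specificity.

For group meeting, she should name the vector and say, “A reached lower levels than B with this backbone in U2OS cells. We have not yet tested whether that difference holds in another construct.”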